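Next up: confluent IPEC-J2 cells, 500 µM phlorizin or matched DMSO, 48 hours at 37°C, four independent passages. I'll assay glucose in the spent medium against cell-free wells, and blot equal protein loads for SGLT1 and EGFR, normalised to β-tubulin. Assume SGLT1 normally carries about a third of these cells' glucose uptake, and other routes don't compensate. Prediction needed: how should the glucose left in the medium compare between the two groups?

More glucose should remain with phlorizin. At 500 µM it should block SGLT1 almost completely, so treated cells should consume roughly two-thirds as much as controls, provided glucose does not run out. If controls remove 3 mM relative to cell-free wells, treated cells should remove about 2 mM, leaving 1 mM more.

Could toxicity produce the difference instead? That would require substantial cell loss, which is unlikely here. Phlorizin enters cells poorly, this concentration is within the usual range for cultured epithelia, and these confluent cells retain two-thirds of their glucose uptake. DMSO is matched. The higher residual glucose can reasonably be attributed to SGLT1 inhibition.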